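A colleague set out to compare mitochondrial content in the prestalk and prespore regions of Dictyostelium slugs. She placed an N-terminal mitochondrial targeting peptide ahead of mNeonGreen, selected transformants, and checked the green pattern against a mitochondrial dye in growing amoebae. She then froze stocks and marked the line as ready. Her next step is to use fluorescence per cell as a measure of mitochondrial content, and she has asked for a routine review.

The targeting peptide must come first, which leaves mNeonGreen's C-terminus free. That arrangement can lose most of its brightness by the slug stage, so dim cells could be misread as having few mitochondria. Her check in amoebae cannot exclude this. Moving mNeonGreen ahead of its partner, the usual remedy, would disrupt import, so she should replace it with Achilles.

Findings vary between labs and may not extend to mitochondria. She should image both versions under matched conditions and compare their background-subtracted ratios of median slug intensity to median growing-cell intensity.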